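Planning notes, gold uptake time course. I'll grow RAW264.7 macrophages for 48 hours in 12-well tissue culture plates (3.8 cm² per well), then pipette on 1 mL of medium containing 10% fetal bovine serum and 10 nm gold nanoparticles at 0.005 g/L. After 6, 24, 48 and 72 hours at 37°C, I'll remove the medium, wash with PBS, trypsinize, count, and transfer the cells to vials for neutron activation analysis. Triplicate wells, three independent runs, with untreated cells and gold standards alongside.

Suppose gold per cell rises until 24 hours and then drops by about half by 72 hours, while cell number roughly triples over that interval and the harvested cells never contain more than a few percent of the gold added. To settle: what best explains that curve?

Let's follow the gold, starting with 5 µg per well. Could the supply run out? The cells hold only a few percent, and serum-coated 10 nm particles diffuse readily and barely settle, so we would need heavy, unexpected losses to plastic or aggregates to starve them.

Once inside, gold sits in endosomes and lysosomes and is shared between daughter cells. Neutron activation counts it whatever its chemical form, so degradation cannot hide it. Cells lost during washing take both their gold and their count with them, leaving the ratio largely intact.

Could the cells be exporting it? Some may leave, but we can check the balance: three times the cells, each with half the gold, means 1.5 times the total. Without new uptake, division alone would have left a third per cell, so we need no net loss to explain a half.

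The best explanation is therefore dilution by cell division, which outpaces net uptake after 24 hours. That uptake has also slowed, since the last two days add only half as much as the first, plausibly because the cultures are crowded and the medium spent, or because influx and recycling are approaching balance. We should plot total gold per well beside gold per cell.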